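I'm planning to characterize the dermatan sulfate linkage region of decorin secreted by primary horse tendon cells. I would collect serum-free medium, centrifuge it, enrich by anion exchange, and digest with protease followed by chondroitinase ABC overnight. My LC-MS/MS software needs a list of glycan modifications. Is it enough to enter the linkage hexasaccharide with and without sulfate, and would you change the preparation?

I would change both. Even centrifuged medium can carry nucleic acids, which co-purify on anion exchange and can inhibit chondroitinase ABC. In pronase-digested material from rat insulinoma cells, this can make octasaccharides the main remnants. Your tendon cultures may or may not behave that way, but your list could not tell you, and the precaution takes only about three hours.

Ahead of the lyase, digest 20 µg of glycosaminoglycan with 20 mU benzonase at 37 °C for 2 hours. The buffer is 50 mM Tris-HCl, pH 8.0, with 2 mM MgCl2 and 1 mM CaCl2. Follow with heat inactivation and a 2-minute spin at 500 × g. Transfer the supernatant to a 10 kDa filter and wash three times with water, spinning 5 minutes at 5000 × g each time.

Enter remnants of six to fourteen sugars, with sulfated and sialylated options, and manually confirm matches within 15 ppm. Sum the signal by length, and focus on hexasaccharides only if they make up about nine-tenths of it in a clean chromatogram.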